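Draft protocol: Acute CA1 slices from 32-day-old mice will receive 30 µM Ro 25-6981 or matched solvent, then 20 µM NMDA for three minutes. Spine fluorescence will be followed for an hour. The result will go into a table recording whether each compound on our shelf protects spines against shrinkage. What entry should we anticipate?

Comments: Solvent effects are the obvious worry, and the matched control covers them. More interesting is that the target is only partly disabled, and such proteins can keep signalling by routes an inhibitor doesn't touch. That will happen here. Agonist binding to GluN2B drives shrinkage even with current halved, which is why testing the subunit's necessity takes a glutamate-site competitor such as conantokin-G.

It becomes an error, however, only when the drug's failure is read as the subunit's irrelevance. Your table asks whether this compound protects spines, and shrinkage by any route is a true answer to that. Anticipate "does not protect", with roughly 15% volume loss in both groups.

1. Record a 30-minute baseline in drug or solvent.
2. Apply NMDA and image as drafted.
3. Compare volumes at 50–60 minutes, using animals as replicates.
4. Enter the result under the compound's name.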